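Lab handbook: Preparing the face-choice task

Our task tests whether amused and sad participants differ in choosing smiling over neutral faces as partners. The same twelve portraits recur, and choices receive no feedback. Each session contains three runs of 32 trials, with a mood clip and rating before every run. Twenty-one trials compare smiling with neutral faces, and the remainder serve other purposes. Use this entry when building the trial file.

1. Assign all 21 smiling-versus-neutral trials to run one. Mood's effect on choices can fade despite new clips, and seven per run may forfeit a third to a half of it.
2. Complete that run with necessary fillers and postpone secondary comparisons, because weaker effects matter less there.
3. Preregister run one's group contrast, so that later runs cannot dilute the main test.
4. When piloting, repeat the key comparisons in later runs and plot the choice differences. Support for the fading is still limited, and ratings can stay strong after behavior stops responding.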